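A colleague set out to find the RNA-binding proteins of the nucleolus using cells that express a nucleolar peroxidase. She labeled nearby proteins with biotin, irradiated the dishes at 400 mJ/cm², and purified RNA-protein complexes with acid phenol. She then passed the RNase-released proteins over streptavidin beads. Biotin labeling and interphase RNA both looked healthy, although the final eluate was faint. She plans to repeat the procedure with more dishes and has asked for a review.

She should change the crosslinker before growing more dishes. Her beads can capture only the nucleolar portion of whatever the extraction delivers, and UV delivers little protein. The healthy RNA yield is misleading, because a handful of crosslinks can pull down a transcript while most of its proteins are probably left unlinked.

She should complete the peroxidase labeling first, since fixing beforehand blurs spatial specificity. Next she should incubate the cells in PBS with 0.1% formaldehyde for 10 minutes at room temperature and stop the reaction with 125 mM glycine for 5 minutes. The separations, RNase treatment and streptavidin capture then follow, with considerably more protein reaching the beads. She should not strengthen the fixation, as purity at higher doses is unestablished.

Even the mild dose has been vetted with only a few HEK293T markers. A blot of matched formaldehyde, UV, uncrosslinked and no-RNase fractions will reveal her own gain. It should show hnRNP C released by RNase, without histone H3 or actin. UV remains her tool for checking whether a new nucleolar hit contacts RNA itself.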